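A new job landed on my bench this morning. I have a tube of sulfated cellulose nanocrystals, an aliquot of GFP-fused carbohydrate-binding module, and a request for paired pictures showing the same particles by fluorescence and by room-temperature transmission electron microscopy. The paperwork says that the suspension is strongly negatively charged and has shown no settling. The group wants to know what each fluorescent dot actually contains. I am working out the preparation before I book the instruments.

Paired pictures like these come from one grid in two states. It is wet for fluorescence, then dry for TEM, and I can't reverse the order because the beam damages the sample. In between, retreating water carries crystals around and piles them up. Their charge protects them in suspension but won't prevent that. If I dry the grid at the outset, the GFP fades badly, and reference beads can't undo independent movements.

What matters most, then, is fixing their positions before the first picture. Gelatin at 1% should keep them spread out and fluorescent while still letting TEM show them.

I'll label crystals at 0.002 mg/mL with 0.05 mg/mL of the module for half an hour at room temperature. Next I'll mix that 1:1 by mass with 2% food-grade gelatin, about 50 µL apiece, leaving 0.001 mg/mL crystals. The tube spends 15 minutes at 45 °C and cools back to room temperature. I'll leave 5 µL on a Formvar/carbon finder grid for 2 minutes and blot away the surplus.

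I must go directly to the widefield microscope, using the GFP filter, 10× for a map and 40×/0.95 air for the dots. I'll record landmarks and stay inside the openings, away from background off the bars. Once dry, the grid goes into the TEM to find those dots again. Any rinse or stain could set the crystals moving, so I'll skip both.

My test of success is that each constellation of dots reappears as rods. Only TEM can call a dot single, given an optical limit of around 200 nm. I'll dilute if dots overlap and blot more if contrast is weak. I also need a gelatin-only blank and a gelatin-free, negatively stained grid for comparing dimensions. Sizes will come from the latter, as lengths can read greater in gelatin.

The evidence is slim and residual movement is unquantified, so I'll inspect several fields and make no claim that every crystal lights up.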